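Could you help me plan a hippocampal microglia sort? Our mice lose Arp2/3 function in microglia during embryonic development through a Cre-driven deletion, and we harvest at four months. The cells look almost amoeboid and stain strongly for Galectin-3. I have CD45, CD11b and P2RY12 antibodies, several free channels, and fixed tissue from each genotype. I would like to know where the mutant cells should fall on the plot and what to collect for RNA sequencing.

The usual first move is to select CD11b-bright cells and expect the mutants to slide toward higher CD45. That borrows from inflammation, and here it could discard the cells you most want. Developmental Arp2/3 loss can raise activation markers while eroding identity markers unevenly. Plan for microglia that remain CD45-low, with one group resembling controls and another much dimmer for CD11b. Predict higher CD45 only if you have separate evidence for it.

Above all, leave CD11b unrestricted until you have seen its whole distribution. Add a viability dye, select live, single CD45-positive events, and use your free channels to exclude CD3, CD19, Ly6C and Ly6G. Find background with a tube containing every stain except CD11b. Make neither P2RY12 nor TMEM119 a requirement, as both can decline.

If the CD45-low band separates, give it CD11b-high and CD11b-low gates. Calculate low/(low + high) for every animal and report both markers' intensities per gate. This captures the split that an overall median conceals, as well as any modest CD45 shift.

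Sort the two groups into separate tubes for bulk RNA. For single-cell libraries, collect everything CD45-positive and annotate later. Look for cells low in Itgam, the CD11b gene, with abundant Apoe and Ms4a7 and particularly depleted homeostatic transcripts. Only fate mapping can settle their origin, since border-associated and monocyte-derived macrophages also express Ms4a7.

Then use your fixed tissue, including Cre-only controls, to check that dissociation did not cause the loss. Confirm IBA1 against nuclear PU.1 in each genotype and count how many IBA1-positive cells carry CD11b. Substitute parenchymal PU.1-positive cells if IBA1 is unreliable. Most may lack detectable CD11b, although that will not give you the cytometer's proportion.

Support for the split is narrow, so confirm it in a pilot. Do not assume it after adult deletion or injury.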